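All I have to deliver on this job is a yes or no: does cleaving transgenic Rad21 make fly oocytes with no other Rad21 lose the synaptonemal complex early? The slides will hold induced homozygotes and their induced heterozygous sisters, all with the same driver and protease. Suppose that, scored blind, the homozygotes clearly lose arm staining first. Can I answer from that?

I'd need uninduced females if anyone wanted the size of the shift. Induced heterozygotes can themselves run early by about half the full amount, though that differs by lab and I'd have to measure it here before quoting a number.

But I'm only being asked for direction. An early shift in the sisters narrows the gap without reversing it, and both groups share the protease. Homozygotes that clearly precede them are therefore early either way. I'll keep the sibling comparison and, given that pattern, answer yes.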